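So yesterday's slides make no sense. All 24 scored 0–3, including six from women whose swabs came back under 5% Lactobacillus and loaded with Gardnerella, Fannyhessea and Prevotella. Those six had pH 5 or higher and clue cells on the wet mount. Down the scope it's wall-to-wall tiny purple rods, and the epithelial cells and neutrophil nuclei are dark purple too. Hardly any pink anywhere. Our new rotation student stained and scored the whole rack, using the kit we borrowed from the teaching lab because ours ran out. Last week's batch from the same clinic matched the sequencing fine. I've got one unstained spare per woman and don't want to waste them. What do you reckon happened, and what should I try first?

Almost certainly the slides were under-decolorized. Neutrophil and epithelial nuclei should be pink, so the BV organisms have held the crystal violet too, and the student probably counted them as lactobacilli. The teaching kit may use plain ethanol, which works much more slowly than acetone-alcohol. Otherwise, suspect too brief a rinse or thick smears. Weak safranin alone wouldn't leave nuclei dark purple.

Leave the spares for now. Check the decolorizer label, then make thin practice smears of cheek cells mixed with E. coli and a Staphylococcus. Try about 3, 5 and 10 seconds with acetone-alcohol, or 15, 30 and 45 with ethanol, rinsing immediately and counterstaining for a minute. You want pink nuclei and E. coli beside purple cocci. If nothing gives that, get your usual kit.

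Next, rescue one of the six discordant slides. Photograph it, remove the oil with xylene or a substitute, decolorize until the runoff is clear, and repeat the full stain. If that works, do the rest, using spares only where restaining fails.

Discard all 24 scores and have an experienced reader rescore blind. Go over morphology with the student too, since tiny rods shouldn't count as lactobacilli even when purple. From now on, include a control slide in each rack and check for pink nuclei before scoring.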